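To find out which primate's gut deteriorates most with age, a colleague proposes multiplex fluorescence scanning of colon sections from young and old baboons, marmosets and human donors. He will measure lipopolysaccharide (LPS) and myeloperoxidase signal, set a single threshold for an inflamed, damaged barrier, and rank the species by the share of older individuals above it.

The single threshold assumes that healthy colon looks alike in all three species. That assumption fails elsewhere among primates. Adult male African green monkeys from at least one captive source have, without infection, as much of both stains as some chronically SIV-infected rhesus, alongside a mostly unbroken lining and nearly clean axillary nodes. Whether any of his species behaves similarly is something he needs to check.

He should first run healthy young colon from each species beside known damaged colon, using one staining batch, negative controls, fixed scanner settings and a blinded scorer. One threshold may serve if all the baselines are similarly low and far below the damaged tissue. Baselines that differ, or that overlap it, must stay separate.

He should also measure the fraction of epithelial length lacking claudin-3 and, where peripheral nodes are available, stain them and the colon for LPS-core and E. coli.

I recommend revising the main analysis to compare old with young within each species, interpreted together with breaks and spread.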